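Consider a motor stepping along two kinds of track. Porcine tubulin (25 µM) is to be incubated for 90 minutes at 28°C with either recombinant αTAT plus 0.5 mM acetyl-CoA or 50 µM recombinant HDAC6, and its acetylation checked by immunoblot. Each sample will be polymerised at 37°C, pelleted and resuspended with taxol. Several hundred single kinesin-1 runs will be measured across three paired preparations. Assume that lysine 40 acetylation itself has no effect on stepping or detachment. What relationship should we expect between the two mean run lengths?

If lysine 40 does nothing, your run lengths can differ only if the treatments change something else about the tracks. One candidate is the tubulin tails, since detyrosination and polyglutamylation can influence kinesin. Neither αTAT nor HDAC6 catalyses those changes, though, and you supply no ligases to add residues. A contaminating peptidase would have to trim a substantial share of 25 µM tubulin in one arm only, which is unlikely with well-purified recombinant enzymes. Both samples start with the same mixture of modifications and spend the same time at 28°C, and pelleting selects the tubulin that remains able to polymerise.

The amount of HDAC6 deserves more thought. At 50 µM you have two enzyme molecules per tubulin dimer, and HDAC6 can bind microtubules, so some may follow them into the pellet and obstruct motors. With runs of roughly 1 µm, or about 125 steps, persistent obstacles on around one site in a hundred could matter. However, pelleting removes most of the free enzyme, and preparing a single-molecule chamber normally dilutes the remainder a hundredfold or more before further washing. Reversibly bound enzyme should leave over seconds to minutes and have little chance to rebind. Lasting decoration is therefore the less likely outcome, and a gel of washed microtubules would reveal substantial carryover.

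As for the reactions themselves, acetyl-CoA is in twentyfold excess over the lysine 40 sites, so it will not run out. αTAT is slow on free tubulin, but your blot checks the conversion, and incomplete acetylation could not create a difference under your assumption.

You should expect the two mean run lengths to be the same within experimental error, with a ratio near 1. Several hundred runs per condition give roughly 5% uncertainty on each mean, so gaps of around 10% without a consistent direction across preparations would be unremarkable.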